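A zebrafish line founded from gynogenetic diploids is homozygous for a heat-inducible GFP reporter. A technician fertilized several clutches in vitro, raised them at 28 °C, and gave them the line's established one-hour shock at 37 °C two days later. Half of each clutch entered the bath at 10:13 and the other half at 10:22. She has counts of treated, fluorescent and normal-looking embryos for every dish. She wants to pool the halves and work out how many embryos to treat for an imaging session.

The calculation follows from what makes an embryo usable. It must respond to heat, with probability R, and look normal given that it responded, with probability H. The expected number of usable embryos from N treated is N × R × H. Pooling is reasonable if both halves share those probabilities.

A nine-minute offset can change H when heat is used to double the genome of a newly fertilized egg. In that first half hour, the single cell passes quickly through pronuclear convergence, fusion and mitosis. It tolerates heat best in a brief gap after fusion, at about 18 minutes, so groups heated minutes apart must be assessed separately.

These embryos were heated at two days. Pronuclear fusion is long past, their many cells divide out of step, and nine minutes makes no meaningful difference to their stage. The way the line was founded does not change that. The established shock and ordinary pooling are appropriate.

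1. Within each clutch, add the two halves to obtain the number treated, n, the number fluorescent, f, and the number both fluorescent and normal, u.
2. Estimate R as f/n and H as u/f. Their product is the usable fraction, Y = u/n. Keep dead embryos in n, because they were treated too.
3. Average Y across clutches and note its range. Treat clutches as the replicates, since siblings share parents and handling.
4. For a session needing K embryos, treat K/Y, rounded up. Use the lowest clutch value of Y if a shortage would be costly.
5. Apply the usual hour at 37 °C, return the dishes to 28 °C, and score fluorescence after the same delay as before. Keep some unheated siblings to show background fluorescence.

The technician can go on loading the bath at whichever of the two times is convenient.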